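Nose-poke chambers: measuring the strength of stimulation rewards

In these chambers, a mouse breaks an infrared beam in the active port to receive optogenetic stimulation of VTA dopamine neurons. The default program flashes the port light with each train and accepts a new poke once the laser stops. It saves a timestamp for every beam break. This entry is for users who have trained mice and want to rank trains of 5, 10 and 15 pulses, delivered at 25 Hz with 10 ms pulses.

1. Reach stable poking on the default program, then disable the flash. A cue can sustain responding independently of the train.
2. Set a 1 s lockout beginning when the laser stops. This is the essential change. Poking, like lever pressing, has a top speed that even modest trains can sustain when always available. A brief gap reveals which trains keep the mouse working.
3. Store pokes during trains and lockouts separately, and reward neither. Both belong in the response count.
4. Assign one train to each session and run 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. This brackets the useful wait, and a final rebound makes fatigue unlikely.
5. Take the square root of the poke count from each block's second half, after behavior has settled. Test the within-mouse interaction of train length and lockout. Rewards earned makes a poorer outcome because the timer limits it.
6. Tune the wait in a pilot, going slightly longer if every train stays near baseline and shorter if all approach extinction. Support for 1 s is limited and comes from levers, and other labs' findings are mixed. Mice can give up at 3 s, while rats can continue on 20 s intervals. Recheck after changing power, expression, cues or target.
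7. Work out the possible rewards per five minutes as 300/(D + lockout), where D = (pulses − 1)/frequency + pulse width, in seconds. At 1 s, our trains allow about 256, 219 and 191 rewards. The shortest is the most available, so scarcity cannot explain weak poking for it. Confirm also that longer trains still lead when pokes during stimulation are removed.
8. Try random ratios of 5–10 in a separate pilot. They can separate stimulation frequencies in rats, though that may not extend to train length. Do not copy food schedules, because 15 responses per reward can nearly extinguish mice's responding for brief trains.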